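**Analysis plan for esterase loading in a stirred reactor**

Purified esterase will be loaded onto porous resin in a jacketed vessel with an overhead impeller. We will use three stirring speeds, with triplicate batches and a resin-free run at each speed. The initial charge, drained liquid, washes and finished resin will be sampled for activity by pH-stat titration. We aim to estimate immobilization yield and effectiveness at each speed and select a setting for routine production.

Activity readings from the drained liquid arise from two things: how much enzyme remains dissolved and how active it still is. Stirring with resin can lower both. The resin-free runs test stirring alone, so even perfect stability there cannot justify equating lost activity with binding. Because inactivation may vary with speed, that assumption could also make the harshest setting appear to bind best. Both primary outcomes will therefore rest on a protein balance.

1. We will measure total protein and activity in the charge (P₀, A₀) and in the combined drain and washes (P₁, A₁). Buffer stirred with resin at the matching speed will serve as the protein blank.
2. We will confirm that the enzyme is nearly pure and inspect each batch for precipitate. Contaminating proteins would undermine the balance, and precipitate would be scored as bound.
3. We will determine the washed resin's total activity, A_obs, under the titration conditions used for the liquids.
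4. We will compare a₀ = A₀/P₀ with a₁ = A₁/P₁. A decline exceeding replicate error will be interpreted as inactivation of dissolved esterase.
5. We will report **yield as (P₀ − P₁)/P₀** and **effectiveness as A_obs/[(P₀ − P₁) × a₀]**.
6. We will list (A₀ − A₁)/A₀ separately as apparent yield. If protein data are missing, it will serve as an upper bound on yield, with A_obs/(A₀ − A₁) as a lower bound on effectiveness.
7. We will compare activity per gram of resin before selecting a speed. Slower stirring may spare dissolved enzyme yet produce a weaker catalyst.

Relying on activity could inflate yield about twofold and cut effectiveness by about half, with the greatest distortion where binding is low. Evidence for this magnitude is narrow, so we will quantify the gap at every speed. Denaturation at the solid–liquid interface is a suspected cause, which this design will not establish.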